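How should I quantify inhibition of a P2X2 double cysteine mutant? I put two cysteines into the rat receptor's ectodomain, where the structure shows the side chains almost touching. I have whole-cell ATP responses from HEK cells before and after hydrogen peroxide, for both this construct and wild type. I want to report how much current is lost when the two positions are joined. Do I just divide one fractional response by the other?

**Best answer:** That can exaggerate the effect. Peroxide can inhibit through an unpaired engineered cysteine, which wild type lacks. Test both single mutants: extra loss that DTT cannot reverse signals this side reaction.

Then give fresh cells 1 µM copper sulfate for about 40 seconds, wash, and apply 10 mM DTT for one minute. Copper can link a pair while sparing the controls, but evidence is limited and P2X2 responds to copper, so check wild type first, then both singles. Look for a change unique to the double mutant that survives washing and reverses with DTT. Quantify with whichever oxidant disturbs the controls least.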